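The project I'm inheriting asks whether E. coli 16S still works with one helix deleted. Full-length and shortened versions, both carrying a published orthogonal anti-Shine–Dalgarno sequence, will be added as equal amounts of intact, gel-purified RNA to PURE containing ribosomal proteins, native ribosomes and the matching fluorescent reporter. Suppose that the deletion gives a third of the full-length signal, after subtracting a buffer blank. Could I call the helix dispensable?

Poor transcription of the mutant is the familiar worry, but equal inputs of purified RNA dispose of it. The harder problem is that I'd be interpreting residual activity while a fully competent version of the same enzyme sits alongside. Any crossover sets a floor, and a dead variant resting on that floor looks partly alive. Since even my full-length subunits will be weaker than native ones, native reading of the reporter might supply that whole third. I could label an essential helix optional.

So I couldn't say yet. Published Shine–Dalgarno (SD) sequences have a mixed record, with leak running from undetectable to about 10% of normal expression depending on the lab. I'll measure ours by giving native ribosomes this reporter and a normal one separately.

Should it leak, I can rebuild with the complements of the standard strong SD and the native anti-SD, supply purified bS1, and remeasure. That design can drop leak to assay background, near 2%. Its subunits accept other messages, but my question only needs native ribosomes kept off the reporter. I'll credit the deletion with activity only if it clearly exceeds the complete mixture without added 16S.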